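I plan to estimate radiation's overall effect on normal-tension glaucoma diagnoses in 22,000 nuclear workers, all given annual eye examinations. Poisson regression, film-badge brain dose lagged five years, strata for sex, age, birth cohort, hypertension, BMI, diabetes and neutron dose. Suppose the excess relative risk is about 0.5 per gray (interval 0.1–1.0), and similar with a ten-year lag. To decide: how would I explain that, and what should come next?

An excess relative risk of 0.5 per gray means a diagnosis rate about 50% higher at 1 Gy, or about 5% higher at 100 mGy under a linear model. The interval excludes zero but spans a tenfold range. Annual examinations for everyone make greater surveillance of highly exposed workers an unlikely explanation. Agreement between lags shows that the estimate does not hinge on that choice, although the two dose measures are closely correlated.

The target is the overall effect, so stratifying on hypertension and diabetes needs a thought. If radiation causes either, and they in turn cause glaucoma, the strata remove part of the effect. How much? As a rough illustration, suppose 1 Gy raised hypertension prevalence from 30% to 36%, and hypertension multiplied glaucoma risk by 1.5. That pathway would add only about 0.03 per gray, which is tiny beside 0.5 and its interval. Diabetes, being less common, would probably contribute less still. Removing these pathways would also tend to lower the estimate, so it would not explain the positive result. The strata can stay.

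I would report a positive dose response, consistent with radiation modestly increasing normal-tension glaucoma, with a best estimate of about 0.5 per gray and considerable uncertainty in its size. Since this is one observational cohort, the next steps are to examine the shape of the curve across dose categories and seek replication in another exposed population with systematic eye examinations.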